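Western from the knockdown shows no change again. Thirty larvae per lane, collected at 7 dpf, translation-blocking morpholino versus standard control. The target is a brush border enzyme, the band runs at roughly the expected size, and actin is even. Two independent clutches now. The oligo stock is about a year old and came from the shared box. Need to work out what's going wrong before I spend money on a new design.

My best bet is that the morpholino isn't active in most of the gut at 7 dpf. If it went in at the one-cell stage, it has probably been diluted too far, and if it was unmodified and given by bath or gavage, most enterocytes won't have taken it up. I'll check these in order before redesigning.

1. To test timing, I'll blot injected larvae at 4 and 7 dpf, provided controls express the enzyme by then. Early loss with recovery means I need later delivery, such as a gavaged Vivo-Morpholino. If the enzyme is made in the pinocytic mid-intestinal enterocytes, soaking in the existing oligo at 20 µM from 6 dpf for at least 48 hours may give partial loss in those cells alone, which I'd check by staining.
2. Late dosing could leave existing enzyme in place or affect only that region. I'll allow three to four days and stain sections, since whole-larva lysate would hide local loss.
3. The band could be a paralogue or another protein despite its size. It should be enriched in dissected gut over carcass and, more convincingly, fall in crispants.
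4. Morpholinos are stable, but shared stock may have precipitated or been diluted. I'll heat it at 65°C for ten minutes, vortex, and check the concentration by absorbance at 265 nm in 0.1 M HCl.
5. I'll compare the tube's sequence with our strain's target site for mismatches.

The next blot gets half and quarter control loads to show whether I could detect partial loss. I'll only reorder for a mismatch, or if good stock fails to block a co-injected target-site GFP reporter. Otherwise, F0 CRISPR is my fallback.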